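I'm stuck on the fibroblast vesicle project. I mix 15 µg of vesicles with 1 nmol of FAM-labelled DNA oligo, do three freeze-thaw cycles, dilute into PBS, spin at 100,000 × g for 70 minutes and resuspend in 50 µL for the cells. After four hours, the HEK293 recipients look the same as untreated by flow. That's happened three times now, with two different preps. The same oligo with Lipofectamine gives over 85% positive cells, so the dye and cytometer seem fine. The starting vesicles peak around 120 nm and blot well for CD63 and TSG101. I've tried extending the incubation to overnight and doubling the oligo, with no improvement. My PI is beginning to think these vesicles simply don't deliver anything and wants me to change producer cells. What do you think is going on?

My best bet is that you're losing the vesicles in the spin. With only 15 µg, nearly everything can stick to the tube or leave with the supernatant. Your quality checks were on the starting material, so I wouldn't change producer cells yet.

Skip the spin. Freeze-thaw your usual amounts in 20 µL Opti-MEM and add everything to about 100,000 cells in a final 250 µL of medium with vesicle-depleted serum. Most oligo probably stays free, so give control wells the full 1 nmol (4 µM) without vesicles. Wash after four hours and subtract the control's fluorescence. The difference may be modest, so titrate up to 50 µg. It won't prove cytosolic delivery.

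To confirm the loss, spin one prep, saving equal proportions of the input, supernatant and final suspension. Blot for CD63 and read FAM with a little detergent, alongside an oligo-only mock.

- If CD63 is mostly missing from the final sample, recovery is the problem. Should you need purified material, use 100 µg or more in a small ultracentrifuge tube, mark the pellet position and let it soak before resuspending. Alternatively, use a small size-exclusion column. Verify recovery either way.
- If CD63 is recovered but FAM matches the mock, the oligo never loaded or leaked out. Try a cholesterol-tagged oligo for an hour at 37 °C, with cleanup because it enters cells unaided.
- If both are recovered, the signal may be too weak, particularly as FAM dims in acidic endosomes. Use Cy5 or Alexa Fluor 647. Lipofectamine delivers far more oligo, so it doesn't establish sensitivity.

If a measured dose of well-loaded vesicles still gives nothing, try another recipient line, and then it's reasonable to compare producers.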